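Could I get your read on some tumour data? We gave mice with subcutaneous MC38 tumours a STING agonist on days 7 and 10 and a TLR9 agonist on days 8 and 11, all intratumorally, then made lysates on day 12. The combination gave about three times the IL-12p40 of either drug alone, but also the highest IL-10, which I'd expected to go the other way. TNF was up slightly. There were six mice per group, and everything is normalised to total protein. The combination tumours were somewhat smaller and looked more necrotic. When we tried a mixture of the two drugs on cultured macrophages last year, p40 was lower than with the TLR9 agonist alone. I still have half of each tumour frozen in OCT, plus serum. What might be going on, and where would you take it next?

My best guess is that STING activation recruited or primed myeloid cells, which then responded more strongly to TLR9 stimulation a day later. Your cultures had no recruitment and got both drugs together. In cultured mouse macrophages, type I interferon can suppress p40 when it arrives with mycobacteria, yet raise it when given 8 to 12 hours ahead. Whether that holds for your drugs or in tumours needs testing. High IL-10 fits, because it often rises alongside p40 as feedback, and interferon promotes it on either schedule.

I'd proceed in this order:

1. Stain the OCT halves with H&E and for CD11b, F4/80, Ly6G and CD8, adding Il12b in situ hybridisation if available. This helps separate more producing cells from more output per cell. Score necrosis too, since it can distort normalisation to total protein.
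2. Measure IL-12p70, IL-23 and IFN-γ in the lysates, because p40 alone doesn't establish active IL-12. Check spike recovery in necrotic samples, and plot individual mice.
3. Test serum for p40, IL-10 and IFN-γ to see whether the response is systemic.
4. Repeat the macrophage experiment with each drug alone, both together, and both orders 12 and 24 hours apart, keeping any washout consistent. Enhancement only with STING first would support priming.
5. Compare sequential and simultaneous dosing in mice, with flow cytometry and a separate growth cohort. Match sampling intervals, since your STING-only tumours were taken 48 hours after their last active dose, versus 24 for the others. Include a 4 to 6 hour harvest to catch TNF.

If p70 and IFN-γ are up, add IL-10 receptor blockade to test whether that feedback limits tumour control.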